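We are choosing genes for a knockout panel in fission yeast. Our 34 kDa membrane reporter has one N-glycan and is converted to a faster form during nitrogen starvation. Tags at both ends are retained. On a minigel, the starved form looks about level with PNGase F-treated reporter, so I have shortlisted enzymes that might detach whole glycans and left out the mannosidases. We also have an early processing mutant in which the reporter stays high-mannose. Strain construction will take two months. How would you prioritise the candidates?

The usual approach is to treat a match with the PNGase F band as proof that the glycan is gone, and to pick genes accordingly. Its flaw is that a severely trimmed glycan can give the same match on a gel of untested resolution. You may have excluded the right enzymes, so spend a few days on this before building strains.

1. Prepare reporter from the processing mutant. Should it aggregate on boiling, try room-temperature denaturation in 1% SDS.
2. Keep a third untreated, digest a third fully with Endo H, and digest the rest fully with PNGase F. That last reaction needs nonionic detergent first to protect the enzyme from SDS.
3. On a long gel, place the two digests side by side, with the starved sample on the other side of the PNGase F lane. Include the untreated portion and PNGase F-treated starved material. Aim for fine bands of equal strength.
4. Establish whether the Endo H product consistently runs above the PNGase F product. This is the decisive control. It retains a single GlcNAc, and those 203 Da can be visible at 34 kDa because migration is not governed by mass alone. The precedent is slim, so rely on your own repeats.
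5. Rank the genes from the outcome.

If the standards separate and the starved form matches the lower one, your shortlist is a sensible start. If it runs slightly higher, prioritise trimming enzymes and endoglycosidases. If the standards merge, the match tells you too little to exclude either group.

Any drop on digesting the starved form confirms residual N-glycan and puts trimming first. An unchanged band excludes nothing, because a solitary GlcNAc resists PNGase F and a small loss may be invisible.

Finally, PNGase F leaves aspartate in place of asparagine, which may itself move the standard. With two months at stake, seek mass spectrometry of the site if the pattern is ambiguous or your choice depends on which sugars remain.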